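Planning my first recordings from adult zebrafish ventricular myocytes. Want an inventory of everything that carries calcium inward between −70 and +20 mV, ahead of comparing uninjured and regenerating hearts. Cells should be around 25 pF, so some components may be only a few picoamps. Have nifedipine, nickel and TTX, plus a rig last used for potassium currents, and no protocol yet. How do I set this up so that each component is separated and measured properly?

I would separate the currents by holding potential, then confirm them with drugs. Expect L-type current peaking near 0 mV, substantial T-type current near −30 mV, and possibly a small calcium flux through sodium channels near −45 mV.

Use a bath of (in mM) 145 NMDG, 2 calcium chloride, 1 magnesium chloride, 10 HEPES and 10 glucose, at pH 7.4 with HCl. For L-type and T-type currents, fill pipettes with 120 cesium methanesulfonate, 15 TEA-Cl, 10 EGTA, 10 HEPES, 5 Mg-ATP and 0.3 Tris-GTP, at pH 7.2 with CsOH. Omitting sodium on both sides removes sodium current and sodium-calcium exchange. Measure calcium entry by reverse exchange separately, with sodium restored and channels blocked, as outward current sensitive to 5 mM nickel.

For the sodium channel component, replace pipette cesium with impermeant NMDG in both groups, titrating with methanesulfonic acid. Cesium can flow out through sodium channels, and TTX blocks that too, so the subtraction can underestimate or miss calcium entry. How much this matters in zebrafish is uncertain, so compare the two internals in a few cells.

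Replace the perfusion tubing, since the last user may have blocked calcium currents with cadmium or a dihydropyridine. Work at room temperature with 2 to 4 MΩ pipettes and an agar bridge, sealing in Tyrode's before switching. Correct the junction potential, filter at 5 kHz and sample at 20 kHz.

Step from −70 to +20 mV in 10 mV increments for 200 ms every five seconds, first from −100 and then from −50 mV, which leaves mainly L-type current. Repeat while cumulatively adding 1 µM TTX (zebrafish cardiac sodium channels are highly sensitive), 5 µM nifedipine protected from light, and nickel at 100 µM and then 1 mM. Successive subtractions estimate the sodium channel, L-type and T-type components. Nickel goes last because it also blocks L-type channels. Nifedipine can trim T-type current, so cross-check against the voltage separation. Finish by replacing calcium with magnesium to reveal anything left.

At 25 pF, 2.5 pA is only 0.1 pA/pF, so average 20 sweeps at key voltages and use vehicle subtractions to establish rundown and your detection limit. If components are too small, use 5 mM calcium, expecting a positive gating shift. If rundown dominates, use perforated patch for the L-type and T-type currents. For the regeneration comparison, match recording times and treat each fish as the replicate.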